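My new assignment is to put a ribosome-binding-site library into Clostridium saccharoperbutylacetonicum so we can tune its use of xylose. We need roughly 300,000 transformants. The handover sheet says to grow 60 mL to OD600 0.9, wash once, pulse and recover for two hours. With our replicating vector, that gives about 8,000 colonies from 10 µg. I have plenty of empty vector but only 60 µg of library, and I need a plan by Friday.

At the present rate, all my library DNA buys about 48,000 transformants, so repeating the pulse cannot get me there. I need better cells, and culture age is the first thing to examine.

In C. acetobutylicum, a preparation centered on harvesting at OD600 0.2–0.25 can outperform the traditional late harvest by something like a thousandfold. The support is narrow, other labs report mixed outcomes, and nobody knows how much comes from the accompanying washes, DMSO and longer recovery. For my species I must find the density myself, using empty vector.

1. I'll set up overnight serial dilutions anaerobically and inoculate from one that is still vigorous.
2. I'll harvest 320 mL at OD600 0.225, 160 mL at 0.45 and 80 mL at 0.9. These contain about equal biomass. If I want larger pellets, I must grow more volume and resist waiting.
3. I'll spin at 5,000 × g for 10 minutes at 4°C and wash each preparation twice in ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4).
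4. I'll resuspend each in 1.6 mL, confirm that the cell concentrations match and add DMSO to 10%.
5. I'll chill 590 µL with 10 µg of vector for two minutes, preparing the DNA as we normally do for this host, since methylation needs differ between species.
6. I'll pulse in 4 mm cuvettes, taking 2.0 kV, 25 µF and infinite resistance as a starting point.
7. Every sample gets four hours in 10 mL of warm medium, because unequal time for division would distort the comparison.
8. I'll pellet, resuspend in 0.5 mL and plate tenfold dilutions. Efficiency is colonies divided by the product of micrograms and fraction plated.

I'll commit the library only when a condition repeatedly clears 5,000 per microgram by a wide margin, since some colonies will be siblings.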